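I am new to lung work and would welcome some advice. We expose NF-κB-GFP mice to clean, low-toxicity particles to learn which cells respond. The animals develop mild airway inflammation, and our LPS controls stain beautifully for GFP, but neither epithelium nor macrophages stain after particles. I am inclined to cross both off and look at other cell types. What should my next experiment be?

Crossing them off could discard your true responders. After a gentle sterile challenge, anti-GFP staining can miss every cell type in an inflamed lung, and your LPS slides vouch only for large responses. Poor sensitivity is the likeliest reason, though the evidence is narrow and may not cover every reporter line. Test your own system by making qPCR on purified cells the deciding measurement.

First, establish timing from whole-lung transcripts, lavage chemokines and neutrophil numbers. Twelve hours is a sensible start for carbon, whose Cxcl5 response can largely subside by the next day. Add macrophage collections at 3 and 6 hours.

Second, prepare at least four independent isolates for each of particles, vehicle and LPS at matching times. Lungs combined in one tube make one replicate. You do not need reporter animals.

Third, after lavage and perfusion, dissociate the tissue with dispase and split it by CD45. Remove fibroblasts from the negative fraction and stain for pro-surfactant protein C, aiming for about 95% type II cells.

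Fourth, clean up the lavage macrophages by sorting or two hours of adherence, so that neutrophil Tnf and Il1b are not credited to them.

Fifth, quantify Nfkbia, Nfkbiz, Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b and Nos2. Use ΔCt = target Ct − mean Ct of Actb and Hprt, and ΔΔCt = treated ΔCt − vehicle ΔCt within each population. Present both 2^(−ΔCt) for abundance and 2^(−ΔΔCt) for induction.

Sixth, accept any population with repeatable increases in several genes, however dark its sections. Ingested particles and high baseline levels are insufficient. Reserve "no detectable response" for cells that react to LPS but never to particles across your time course.

Finally, match the transcripts against lavage chemokines. If your fractions cannot account for the whole-lung signal, consider cells lost in preparation, such as type I cells. Transcripts only suggest NF-κB activity, so confirm it directly, for example by DNA binding. Establishing which cells start the inflammation takes depletion or a cell-specific knockout.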